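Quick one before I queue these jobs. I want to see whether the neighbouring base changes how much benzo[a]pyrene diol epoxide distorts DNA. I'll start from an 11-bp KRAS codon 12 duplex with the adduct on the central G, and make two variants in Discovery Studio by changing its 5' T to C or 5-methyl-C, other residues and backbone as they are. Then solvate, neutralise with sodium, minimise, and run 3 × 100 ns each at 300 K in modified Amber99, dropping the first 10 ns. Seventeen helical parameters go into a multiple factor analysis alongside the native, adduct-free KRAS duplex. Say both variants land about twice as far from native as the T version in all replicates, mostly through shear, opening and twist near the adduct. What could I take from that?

Shear and opening describe how the two bases of a pair sit relative to each other, so they are very sensitive to hydrogen bonding. Your 5' T is paired with A. If you change only that T and leave the other residues alone, you build C·A and 5-methyl-C·A mismatches right beside the adduct. These tend to wobble or open, altering shear, opening and local twist even in undamaged DNA.

That is exactly the signal you describe, so you couldn't conclude that a neighbouring C increases the adduct's distortion. Both variants contain a mismatch, while the T version and the native reference don't. Minimisation won't repair it, and replicates will simply reproduce it.

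Before queuing, change the opposite A to G in both variants and check that each new pair has its three Watson–Crick hydrogen bonds. Also run an adduct-free duplex for each sequence, and measure each adducted duplex against its own control. Differences among those shifts will tell you whether the neighbour changes the adduct's effect.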